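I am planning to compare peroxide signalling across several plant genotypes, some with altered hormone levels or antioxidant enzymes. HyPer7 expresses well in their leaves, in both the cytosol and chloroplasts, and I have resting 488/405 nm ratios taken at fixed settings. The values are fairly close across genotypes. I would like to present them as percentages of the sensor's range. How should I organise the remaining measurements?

The usual approach scales each genotype between its own dithiothreitol (DTT) minimum and peroxide maximum, but it assumes that DTT always reduces the sensor. In redox-altered leaves, including those depleted of salicylic acid or overexpressing peroxidase, it can do the opposite. Imagine a resting ratio of 1.2 and a maximum of 3. A floor of 0.6 gives 25%, whereas a false floor of 1.5 gives −20% for the same leaf. Your similar resting values do not rule this out.

Spend your first session on that question. In every genotype, compartment and condition, infiltrate 10 mM DTT beside a mock and measure R = F488/F405 at three minutes. DTT qualifies only where it brings R below mock. The reversal has been seen in just one species, with transient expression and one dose, and its mechanism is inferred, so rely on your own controls.

Then co-express ascorbate peroxidase (APX) in the sensor's compartment, with a no-enzyme control in each background. APX may reach a lower value than DTT in both your compartments. Choose as Rmin the one treatment that reproducibly gives the greatest drop. Where they agree, ordinary DTT calibration is fine. Do not apply both together, as DTT can reoxidise the sensor in APX-expressing leaves.

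For Rmax, give 10 mM peroxide to leaves without added APX, since the enzyme blunts the response. Image at about three minutes, before the signal declines, and establish saturation in each group using 0.1–10 mM.

Report 100 × (R − Rmin)/(Rmax − Rmin) as an operational index, without converting it to concentration. Should any genotype lack a trustworthy floor, put all of them on wild-type endpoints from the same sensor, leaf stage and settings, and state that the scale is wild-type-referenced. That requires comparable maxima. Otherwise, present ratios relative to wild-type mock.

Before drawing conclusions, make sure each resting mean is bracketed by its endpoints. A genotype effect that is absent from the raw ratios points to the references.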